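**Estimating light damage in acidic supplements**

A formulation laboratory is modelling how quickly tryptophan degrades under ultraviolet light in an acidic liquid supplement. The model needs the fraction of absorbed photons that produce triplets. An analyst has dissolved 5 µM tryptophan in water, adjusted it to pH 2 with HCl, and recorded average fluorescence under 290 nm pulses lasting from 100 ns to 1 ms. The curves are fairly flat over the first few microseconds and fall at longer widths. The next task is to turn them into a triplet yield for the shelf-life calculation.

The usual approach is to fit dark states and read a small microsecond decay as a small triplet population. Here that would understate the yield. In unbuffered acid, fluorescence rises over about 0.5–10 µs, offsetting or outweighing the triplet decay at 1–3 µs. The likely cause is that excitation makes the carboxyl group more acidic, so dim cations become brighter zwitterions, which are slow to convert back. Buffer evidently speeds that return, even far outside its normal buffering range. The curves should therefore be recorded again.

1. Prepare the tryptophan in 40 mM HEPES (0.477 g per 50 mL), titrating to pH 2 with HCl before making up to volume. This change matters most, because it makes proton exchange about forty times faster.
2. Run a 0–40 mM HEPES series at fixed pH and your highest irradiance. Confirm that the shape stops changing, since a falling curve can still conceal a rise.
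3. Record at about 1% duty cycle and several irradiances from roughly 5 to 90 kW/cm². Include a deoxygenated sample to enlarge the triplet amplitude.
4. Fit globally with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, the triplet builds up at b = σΦ·τ·kisc, where σΦ is the excitation rate, τ the fluorescence lifetime and kisc the intersystem crossing rate. For triplet decay rate kt, the relaxation rate is b + kt and the amplitude is b/(b + kt).
5. Use the lifetime at your pH, which approaches 1 ns in acid, and calculate the yield as τ·kisc.

Carry this yield into the degradation model as provisional. Triplet rates in acid are not independently established, and a protonated triplet lasting a few tens of nanoseconds would escape 100 ns pulses. Checking for it requires a faster technique, such as nanosecond transient absorption.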